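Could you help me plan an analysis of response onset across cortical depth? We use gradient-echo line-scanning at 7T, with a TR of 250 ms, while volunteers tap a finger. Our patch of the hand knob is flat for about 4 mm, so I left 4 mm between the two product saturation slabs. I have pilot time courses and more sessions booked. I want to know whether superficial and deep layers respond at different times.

Establish which tissue those time courses represent before fitting onsets. Thick product slabs suppress gradually, so your line could be twice the intended width or more. Neighbouring folds would then mix different layers into each depth bin.

First, image the pilot settings with phase encoding and functional timing, alongside an unsaturated reference. Average about ten cross-line profiles. Measure full width at half maximum, retained centre signal and the fraction of signal outside your 4 mm patch.

Closing the gap, into overlap on some scanners, realistically gets you 6–9 mm. Forcing 4 mm sacrifices much of your signal, so ask a pulse programmer for four Shinnar–Le Roux bands:

- Set the inner pair 3 mm apart, each with 15 mm thickness, time-bandwidth product 19, 7.8 ms duration and a 110° flip.
- Give the outer pair 120 mm, product 2.7, 3.8 ms and 120°, keeping their soft edges clear of the line.

Use root flipping to lower peak RF power, and keep your TR. Verify width, centring and residual fat each session, then estimate onsets from the new recordings.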